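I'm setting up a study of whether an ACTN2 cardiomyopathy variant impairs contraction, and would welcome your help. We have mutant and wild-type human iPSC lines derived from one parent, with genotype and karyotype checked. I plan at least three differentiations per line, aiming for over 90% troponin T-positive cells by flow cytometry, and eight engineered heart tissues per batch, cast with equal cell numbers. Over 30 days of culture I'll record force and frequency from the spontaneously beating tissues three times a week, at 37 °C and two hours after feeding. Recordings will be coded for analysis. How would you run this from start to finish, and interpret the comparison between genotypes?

The work begins with differentiating both lines in parallel at similar passage, applying the same troponin T threshold, and casting tissues with the same matrix lot and posts of equal stiffness. Coded recordings then follow the planned schedule, which usefully fixes temperature and time since feeding. Each should yield peak force from post deflection, frequency, contraction and relaxation times, resting length and tissue width. Tissues that break or never beat should be counted by genotype. Force will probably rise over the first two to three weeks and then level off, so a late window, such as days 21–30, makes a sensible primary endpoint, with differentiation as the unit of comparison.

The main concern is that force depends on rate, and the lines may beat at different rates. However, iPSC-derived tissues of this age usually have a shallow force–frequency relationship. As a rough estimate, ordinary differences in spontaneous rate would shift force by around 10–20% or less. Explaining a substantial deficit would require widely separated rates or beating so fast that relaxation was incomplete, and both would be evident in the planned recordings. Plotting force against frequency and comparing tissues at overlapping rates will show this. A final paced recording becomes important only if the force difference is small or the rates are far apart.

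Unequal compaction could also affect force through tissue size. Matched purity and cell numbers limit starting differences, and reporting force per cross-sectional area alongside absolute force will show whether any weakness reflects thinner tissue.

The plan can therefore proceed as designed. Clearly lower force in the mutant, sustained over the late window and reproduced across differentiations, should be read as impaired contraction associated with the ACTN2 variant in this isogenic model, with frequency and kinetics reported as separate outcomes. Similar force and kinetics would indicate no detectable impairment at this maturity and load.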